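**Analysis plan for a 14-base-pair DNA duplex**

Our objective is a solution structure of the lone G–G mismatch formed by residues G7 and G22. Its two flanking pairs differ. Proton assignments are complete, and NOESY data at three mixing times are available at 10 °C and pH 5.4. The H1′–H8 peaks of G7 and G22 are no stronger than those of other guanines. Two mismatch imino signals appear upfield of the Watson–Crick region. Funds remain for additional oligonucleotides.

**Starting hypothesis.** We will treat the site as a Hoogsteen pair interconverting between G7(syn)–G22(anti) and G7(anti)–G22(syn). In each form, the anti base bonds through its imino to the partner's O6 and through its amino to N7. The syn imino remains exposed.

**Rationale.** A static syn base would give about ten times the anti NOE, but slow to intermediate exchange can erase that contrast through broadening. The present intensities therefore cannot support anti restraints. Nor do the iminos establish two bonds or an open pair, since carbonyl-bonded and exposed iminos can both appear upfield under our conditions.

**Stage 1: Review existing spectra.** We will flag broadened aromatic and NOESY signals and search for additional iminos from the flanking pairs. Flagged intensities will be excluded from distance calculations.

**Stage 2: Trap each orientation.** We will buy two analogues, N1-methylated at G7 or at G22. The methyl abolishes imino donation but is accommodated in syn. Both are worth making because the unequal flanks may favor one form. An 8-bromo substitution, which also favors syn, is our fallback.

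**Stage 3: Identify syn.** The main readout will be the C8 shift in aromatic carbon–proton correlation spectra. A position approximately 4 ppm downfield of helical anti guanines will indicate syn. We will seek confirmation from an H1′–H8 NOE close to the cytosine H5–H6 intensity.

**Stage 4: Compare with the parent.** An analogue will be accepted if its syn imino is lost while the anti and remaining iminos stay nearly unchanged. Extensive shifts will be reported as a possible effect of the modification.

**Stage 5: Calculate structures.** Each supported orientation will have its own restraint set. Neither will include the compressed C1′–C1′ distance of a purine–pyrimidine Hoogsteen pair.

**Scope.** Although crystal structures support this pairing, experience with trapping covers only a few short, mildly acidic duplexes. Our hypothesis will remain provisional until stages 3 and 4 agree.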